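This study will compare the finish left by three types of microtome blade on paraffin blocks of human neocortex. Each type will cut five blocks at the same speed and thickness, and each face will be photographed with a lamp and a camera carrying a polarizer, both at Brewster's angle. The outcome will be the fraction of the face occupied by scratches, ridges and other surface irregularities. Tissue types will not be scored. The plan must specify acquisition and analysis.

Exact Brewster lighting is a problem when photographs of paraffin-embedded neocortex must distinguish gray from white matter. It gives weak tissue contrast and prominent vertical stripes, and the remedy is to raise the lamp a few degrees. Our outcome, however, is surface finish. Viewing the mirror reflection is well suited to showing irregularities, and tissue contrast contributes nothing to the score.

We will set the camera and lamp on opposite sides, each 57° from the surface normal, with the polarizer passing the s-polarized reflection. Exposure, lamp output and block orientation will be constant.

An assessor unaware of blade type will outline irregularities on perspective-corrected images. We will divide their area by the face area and compare blade types with the block as the unit of analysis. Vertical stripes will be recorded by appearance, as the blade is only a suspected source of them.

Column normalization and Fourier masking will be omitted, since they could remove features we intend to measure. All blocks will be photographed at exact alignment.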